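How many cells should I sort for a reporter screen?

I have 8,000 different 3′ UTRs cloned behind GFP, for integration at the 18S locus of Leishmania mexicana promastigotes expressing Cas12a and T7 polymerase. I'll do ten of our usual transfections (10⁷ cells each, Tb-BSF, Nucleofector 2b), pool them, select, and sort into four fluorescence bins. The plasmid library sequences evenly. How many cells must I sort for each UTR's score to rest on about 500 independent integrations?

Best answer: No amount of sorting will get you there from that pool. Even with Cas12a cutting, expect only 50,000–70,000 founders, or under ten per UTR. Sorting more just resamples their descendants.

Change to the Lonza Basic Parasite Nucleofector kit, which is roughly 20-fold more efficient on the same machine, and load ten times more cells. At about 1% efficiency, your four million founders take four cuvettes.

For each, wash 10⁸ cells in Tb-BSF and resuspend in 100 µL of kit reagent. Add 20 µL of heat-sterilized water containing 10 µg of linearized donor and 10 µg of validated 18S crRNA template. Pulse once with X-001 in the kit's cuvette, recover in 20–50 mL, and select after six hours, maintaining Cas12a selection.

The kit's advantage rests on limited evidence, so pilot one cuvette and plate limiting dilutions before growth. Efficiency is −ln(fraction of empty wells) ÷ input cells per well. Repeat this on the real pool. Then carry over four million transfectants at every passage, and sort several times that number.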